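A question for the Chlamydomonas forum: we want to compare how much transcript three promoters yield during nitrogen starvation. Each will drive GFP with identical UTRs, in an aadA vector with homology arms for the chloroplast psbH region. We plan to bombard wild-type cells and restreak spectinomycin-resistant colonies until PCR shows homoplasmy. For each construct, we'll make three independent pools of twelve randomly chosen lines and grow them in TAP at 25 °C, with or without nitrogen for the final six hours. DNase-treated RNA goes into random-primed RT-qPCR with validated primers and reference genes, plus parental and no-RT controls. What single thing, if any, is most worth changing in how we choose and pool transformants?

My first concern with pooling is whether differences between lines could rival differences between promoters. Nuclear transgenes in Chlamydomonas can vary enormously through insertion position and silencing, and one strong line could dominate a pool. These constructs, though, enter the chloroplast by homologous recombination at one locus, where that kind of silencing does not operate. Lines carrying the same construct should be nearly isogenic.

Dosage could still matter, since there are roughly eighty plastid genomes per cell and a new transformant carries the insert in only some. Restreaking to homoplasmy deals with that. Even if PCR missed one remaining wild-type copy per cell, dosage would change by about 1%, well below what qPCR resolves.

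What about an occasional damaged or rearranged line? One completely silent line among twelve lowers its pool by about 8%, or 0.13 cycles, similar to technical noise. If I assume a generous 30% variation between lines, averaging twelve reduces it to about 9% per pool, and thirty-six brings it to 5% per construct. That is small beside even a 1.5-fold promoter difference. Random choice avoids selecting for high expression, and three independent pools give me real replication of the construct mean.

Unequal growth could shift the mixture, but a 5% growth advantage over ten doublings raises one line's share only from about 8% to 11%, among lines that should express alike. Six hours of starvation allows about one division at most, so it cannot appreciably separate the compositions of the starved and replete cultures. Starvation may change plastid genome content or RNA stability, but the shared host, locus and UTRs should make those effects common to all three constructs, and different pooling would not alter them.

I see little risk that line choice or pooling will distort the promoter comparison, and I would go ahead with the three random pools of twelve unchanged.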